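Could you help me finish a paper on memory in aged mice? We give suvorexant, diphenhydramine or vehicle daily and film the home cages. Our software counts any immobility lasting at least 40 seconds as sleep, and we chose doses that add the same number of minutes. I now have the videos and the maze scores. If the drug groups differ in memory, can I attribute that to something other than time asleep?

That conclusion could dismiss a benefit that really came from sleeping longer. A mouse sedated by an antihistamine can lie still while awake, so your camera may credit diphenhydramine with more false sleep than suvorexant. Vehicle subtraction cannot remove an error that the drug itself creates.

1. Implant EEG/EMG electrodes in a subset and film them under all three treatments, at your usual doses and hour. Balance the order and allow washout.
2. Score wake, NREM and REM for each hour, keeping light and dark summaries separate.
3. For each treatment and phase, calculate bias as video sleep minus EEG sleep. Then true gain = video gain − (drug bias − vehicle bias).
4. Compare the drugs directly on EEG total and NREM sleep. The confidence intervals must exclude differences that are substantial relative to the gain. Otherwise, reset the doses by EEG.

A confirmed match would let you argue that duration alone is insufficient, though depth could differ. Until then, report similar immobility, and leave sleep amount, sleep architecture and sleep-independent actions open as explanations.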